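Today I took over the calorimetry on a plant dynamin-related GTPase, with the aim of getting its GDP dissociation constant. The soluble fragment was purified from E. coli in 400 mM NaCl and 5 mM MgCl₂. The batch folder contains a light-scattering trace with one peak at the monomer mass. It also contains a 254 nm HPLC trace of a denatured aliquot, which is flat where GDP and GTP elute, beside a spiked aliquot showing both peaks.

Does this batch need anything else first? Ordinary buffers fail when a GTPase holds on to nucleotide from its host, as truncated MFN2 does, leaving fewer sites available for titration. That would be my reason to consider a high-salt purification without magnesium. The monomer mass alone would not reassure me, but denaturation released no GDP or GTP, and the spike shows that both were detectable. These sites are already empty. I will use the batch as it is, match the cell and syringe buffers, and run the normal titration with a dilution blank.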